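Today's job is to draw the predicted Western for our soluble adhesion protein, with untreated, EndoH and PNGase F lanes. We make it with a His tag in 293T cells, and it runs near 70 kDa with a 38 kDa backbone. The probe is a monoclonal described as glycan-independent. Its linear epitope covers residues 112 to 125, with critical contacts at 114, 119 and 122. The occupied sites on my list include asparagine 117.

I should draw the PNGase F lane as a dashed outline at 38 kDa, labelled "protein present but possibly undetected". A heavy band is tempting, since removing sugars ought to expose the peptide. However, the enzyme also turns asparagine 117 into aspartate, putting a negative charge between contacts 114 and 119. Neither glycan independence nor the absence of 117 from the contact list tells me that the antibody tolerates this.

The untreated lane gets a broad band at 70 kDa. EndoH leaves the asparagine with one sugar attached, so I will draw signal there. Mixed glycans could smear down towards backbone size, while mostly complex ones would barely shift, and I need to check which our cells make.

For the real experiment I want a Coomassie gel and a His blot of the same digests, plus an enzyme-only lane, because PNGase F runs near 35 kDa. A stained, His-positive band that the monoclonal misses would mean lost recognition. The evidence behind this caution is narrow and the mechanism unconfirmed. If the cause matters, I can compare binding to peptides with asparagine or aspartate at 117.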